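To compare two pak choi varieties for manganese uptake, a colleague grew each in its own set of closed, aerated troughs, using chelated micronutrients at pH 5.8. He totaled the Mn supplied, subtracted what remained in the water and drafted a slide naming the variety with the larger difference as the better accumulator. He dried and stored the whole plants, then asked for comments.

The ranking needs tissue data. Between none and over half of depleted manganese can be missing from a crop, even with chelation, this pH and other nutrients adding up, so the difference might lie in the troughs. He should weigh and analyze the stored young leaves, mature leaves and roots, including stalks, then rank the varieties by dry mass × concentration summed over all parts. Any deficit should not be presumed to sit in the roots. Until then, the slide should show both figures as upper bounds, without a blanket correction or a winner.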